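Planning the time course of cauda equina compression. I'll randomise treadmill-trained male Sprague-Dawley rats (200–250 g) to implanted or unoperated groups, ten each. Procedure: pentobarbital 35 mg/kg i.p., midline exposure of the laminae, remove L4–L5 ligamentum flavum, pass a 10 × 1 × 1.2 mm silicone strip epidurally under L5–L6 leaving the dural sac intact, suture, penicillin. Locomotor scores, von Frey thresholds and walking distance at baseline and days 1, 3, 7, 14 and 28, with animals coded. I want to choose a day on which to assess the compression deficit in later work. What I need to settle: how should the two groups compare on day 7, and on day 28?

My implanted rats will differ from unoperated ones in both compression and surgery, so I need to judge how long the surgical part lasts. Pentobarbital effects should be gone within about a day. Back muscle injury and wound pain could substantially reduce walking on days 1 and 3, but should be fading by day 7, and the hind paws are remote from the incision. Some soreness or epidural inflammation may remain, though probably too little to explain a large deficit. By comparison, the strip has a 1.2 mm² cross-section, roughly a quarter of the canal, and keeps pressing on the roots across two levels.

I also wonder whether recovery will erase the difference by day 28. Oedema subsides and rats compensate well, so coarse locomotor scores may approach normal. The silicone doesn't resorb, however, and sustained treadmill walking should still expose the limited reserve of compressed roots. Von Frey results are less predictable, because conduction loss can offset hypersensitivity.

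On day 7, I expect implanted rats to walk clearly shorter distances, have somewhat worse locomotor scores and probably show lower withdrawal thresholds, mainly because of the implant. On day 28, I expect partial recovery, especially in locomotor scores, with walking distance still reduced and hypersensitivity probably persisting. I'd provisionally choose day 14, with walking distance as the main outcome, and confirm that from the curves. This design cannot measure the surgical share, so I'd avoid days 1–3 and use sham-operated controls when quantifying the compression-specific deficit in later work.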